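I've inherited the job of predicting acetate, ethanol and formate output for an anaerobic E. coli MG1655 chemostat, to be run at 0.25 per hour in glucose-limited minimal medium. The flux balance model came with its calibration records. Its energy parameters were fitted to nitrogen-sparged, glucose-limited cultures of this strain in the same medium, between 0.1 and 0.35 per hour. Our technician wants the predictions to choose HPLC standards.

Before simulating fermentation, I need to know where the ATP maintenance values came from. Trouble arises when they were fitted aerobically. The total then reaches about 70 mmol/gDW/h in fast growth, while the anaerobic figure is about 20 and nearly independent of growth rate. In that case I would have to replace both maintenance terms or risk predicting too much product per gram of cells.

These parameters, however, were fitted under nitrogen. The strain, medium and limitation all match, and 0.25 per hour lies inside the calibrated range. There is no aerobic residual to remove, and swapping in a generic value would throw away a more relevant fit, especially as results vary among labs.

I'll use the model as it stands. I'll close oxygen uptake, fix growth at 0.25 per hour, minimize glucose uptake and read off the secretion rates. Multiplying each by the expected biomass concentration and dividing by the dilution rate gives the concentrations our standards should bracket. As usual, I'll compare them with the first steady-state samples.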